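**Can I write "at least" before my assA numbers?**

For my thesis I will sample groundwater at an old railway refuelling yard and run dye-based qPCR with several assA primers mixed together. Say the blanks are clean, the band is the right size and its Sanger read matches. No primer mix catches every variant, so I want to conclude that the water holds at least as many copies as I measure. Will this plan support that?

Find out what share of your product is assA before writing "at least". Your checks establish presence, but can pass even when most clusters from reamplified product cannot be confirmed as target.

Cluster percentages won't tell you the inflation. Clone straight from a high-count reaction and a background reaction, and identify about 20 inserts each by DNA and protein searches of a general database. If you already have amplicon reads, count those, bearing in mind that reamplification can skew proportions. Unless most are assA and the gel lacks extra bands, write "apparent copies, possibly inflated" instead.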